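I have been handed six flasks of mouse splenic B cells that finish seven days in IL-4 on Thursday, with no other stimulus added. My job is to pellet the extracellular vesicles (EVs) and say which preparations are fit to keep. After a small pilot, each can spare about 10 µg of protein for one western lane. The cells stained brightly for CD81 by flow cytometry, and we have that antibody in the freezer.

The usual move would be to blot for CD81, but surface staining does not tell me what an EV blot will show. After a week in IL-4 alone, CD9 is reliably detected while CD81 and CD63 are not. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4. My flasks had no LPS, so a CD81 rule could have me discarding good vesicles.

I will order anti-mouse CD9. The evidence for this pattern is limited and qualitative, so I will try the antibody on the pilot first. Serum can contribute CD9, which means I also need cell-free medium processed in parallel.

I will run 10 µg per preparation, non-reduced, beside cell lysate, check loading with Ponceau and cut the membrane near 50 kDa. The bottom gets CD9 (22–27 kDa) and the top gets calnexin (about 90 kDa) to reveal debris. A preparation passes if CD9 clearly exceeds the medium control and calnexin appears only in the lysate. If CD9 is blank, I will check a known positive before rejecting anything.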